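To keep mouse fibroblasts dividing indefinitely, researchers add large T, a protein that restrains the damage regulator p53. Severe, sustained DNA damage can nevertheless induce p53's targets and halt division, probably because enough p53 escapes restraint.

Similarly, yeast workers use glucose to switch off an introduced gene. If that gene encodes a potent enzyme, growth can suffer anyway, probably because a few molecules are still made and each modifies many targets. In both cases, something suppressed is mistaken for something absent.

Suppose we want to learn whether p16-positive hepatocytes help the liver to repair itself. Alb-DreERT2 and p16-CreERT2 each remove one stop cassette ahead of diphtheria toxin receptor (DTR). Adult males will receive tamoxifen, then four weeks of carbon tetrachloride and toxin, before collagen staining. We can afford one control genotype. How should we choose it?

Here too, a block is trusted completely, although a sensitive response can magnify whatever slips past. Alb-DreERT2 leaves hepatocytes at large behind one stop, the counterpart of the glucose switch. That stop probably leaks, and very little receptor makes a cell vulnerable. Weeks of toxin can then cause scarring, which would falsely credit the p16-positive cells with repair.

The control must share this background damage. Choose littermates carrying Alb-DreERT2 and the DTR allele, without p16-CreERT2. Give them identical tamoxifen, toxin and injury schedules, since withholding either tamoxifen or toxin hides the artifact, and report that the p16 knock-in remains unmatched.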